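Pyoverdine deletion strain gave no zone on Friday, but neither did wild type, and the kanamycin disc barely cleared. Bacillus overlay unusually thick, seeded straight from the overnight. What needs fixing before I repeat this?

Fix the overlay first. The weak kanamycin zone suggests that a thick, overseeded lawn masked inhibition, so Friday's result says nothing about pyoverdine yet.

Grow the Bacillus to an OD600 of about 0.3 to 0.5, add 50 µL to 5 mL of 0.7% agar at 45 to 50 °C, and pour that over a 90 mm plate. Try this and a tenfold lighter inoculum with fresh 30 µg kanamycin discs, then use the lightest confluent lawn, looking for a zone of roughly 20 mm or more.

If kanamycin clears but wild type doesn't, keep both layers low in iron (King's B suits), pregrow the producers for 48 hours, and confirm wild type fluoresces before overlaying. Include a plate with 100 µM ferric chloride, which should abolish a pyoverdine zone. Both iron and the deletion could also shut off another inhibitor that depends on the same pathway, so test purified pyoverdine at wild type levels before crediting it with the zone.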